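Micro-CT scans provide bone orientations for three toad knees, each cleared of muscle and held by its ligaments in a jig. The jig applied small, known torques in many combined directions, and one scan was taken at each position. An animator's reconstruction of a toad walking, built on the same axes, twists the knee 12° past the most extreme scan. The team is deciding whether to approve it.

Every scan shows a pose that one knee reached under one load, leaving farther poses untested. Among n + 1 comparable individuals, each is equally likely to rotate farthest, so a newcomer exceeds n specimens with probability 1/(n + 1). Here that is one quarter, and gentle loading can raise it.

Hence the scans set no ceiling on life. Overshoots approaching a couple of dozen degrees are credible, though poorly documented. Unless bones collide or disarticulate, leave the 12° twist open, and test it against X-ray recordings of toads walking.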